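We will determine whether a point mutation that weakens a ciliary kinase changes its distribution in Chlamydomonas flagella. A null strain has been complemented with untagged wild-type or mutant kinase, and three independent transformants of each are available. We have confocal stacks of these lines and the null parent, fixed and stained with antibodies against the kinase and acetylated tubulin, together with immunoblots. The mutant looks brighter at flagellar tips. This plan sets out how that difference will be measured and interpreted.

A localization image reports the behavior of the whole molecule, including anything fused to it. When an overproduced mutant carries a weakly self-associating fluorescent protein, the tag may retain it at a crowded site while leaving the wild type unaffected. Such a result needs repeating with an unrelated monomeric tag. Here the kinases are untagged and the antibodies are added after fixation, so no tag could have influenced where they went. We will compare the genotypes directly.

1. We will use the immunoblots to confirm comparable kinase levels, and the null parent to assess nonspecific staining. Only unsaturated images acquired with identical settings will be included.
2. With genotypes concealed, we will select intact flagella and trace them in the tubulin channel, so that kinase brightness cannot influence selection.
3. We will plot kinase intensity from base to tip. The tip region will have the same fixed length in every flagellum, and the shaft region will exclude both tip and base. Background will be measured beside each flagellum.
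4. From mean intensities, we will calculate (tip − background)/(shaft − background). A value near one indicates no enrichment. We will also report tip and shaft intensities separately, because a dimmer shaft can raise the ratio.
5. We will average the ratios within each transformant and treat transformants as the replicates. The difference between genotypes will be reported with a confidence interval, and every transformant will be shown.

If the mutant's ratio is clearly higher relative to variation between transformants, we will conclude that the mutation enriches the kinase at the tip in these lines. We will then examine delivery, retention and retrieval, beginning with a transport marker in another color to see whether the machinery also piles up. Otherwise, we will report that the measurements do not establish a difference.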